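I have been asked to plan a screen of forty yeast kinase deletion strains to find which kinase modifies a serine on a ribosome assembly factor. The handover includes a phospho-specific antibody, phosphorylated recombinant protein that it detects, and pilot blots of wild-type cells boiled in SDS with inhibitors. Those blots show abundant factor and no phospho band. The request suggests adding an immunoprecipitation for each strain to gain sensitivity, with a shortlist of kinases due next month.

My first job is to compare the boiled extract with unheated bead lysis of the same wild-type culture. The screen looks for a band that disappears, so I need a dependable band to begin with. Hot SDS can abolish one despite inhibitors while total protein looks fine, and forty immunoprecipitations could all inherit that failure. The recombinant control never went through extraction, so it offers no reassurance.

1. I will split the culture, spin at 4°C, and immediately freeze both pellets in liquid nitrogen.
2. One pellet will follow the pilot protocol. The other goes into 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, plus protease inhibitors.
3. I will break it with 0.5 mm glass beads in three one-minute bursts, chilling between them and aiming for 5 µg of protein per µl.
4. Once SDS loading buffer is in, half stays unheated and half spends five minutes at 95°C.
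5. I will run 50 µg of each preparation on one gel and divide phospho signal by total. That ranks the preparations without measuring occupancy.

If only the unheated sample works, the screen will run unheated. If both bead samples work, I will use beads and suspect another aspect of the boiling protocol. If nothing works, I will spike in phosphorylated recombinant factor before lysis to check recovery, and only then explore enrichment and growth conditions.

Before scoring mutants, I need the band to be absent from a viable serine-to-alanine strain and from excess unphosphorylated recombinant factor. It should also shift with a tag and disappear with phosphatase.

This concern rests on one site and one antibody, and native lysates risk phosphatase activity. If boiling proves equally good, I will keep it.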